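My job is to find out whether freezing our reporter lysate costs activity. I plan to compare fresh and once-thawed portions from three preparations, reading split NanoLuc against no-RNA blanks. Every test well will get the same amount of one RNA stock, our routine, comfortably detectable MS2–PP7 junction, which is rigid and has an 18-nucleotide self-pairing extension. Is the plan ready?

There is a helix setting the relative position of two binding sites, so its length controls facing as well as separation. That can confound a comparison whenever samples differ in spacer length. In this kind of junction, about 8 added nucleotides can eliminate light even with flexible linkers, while about 18 bring part of it back. With two nucleotides per pair, these are probably near a half and a full turn.

Our tag may well lose some output to distance and imperfect alignment. But fresh and thawed lysate receive identical RNA, so both face the same geometry, and there is ample signal to measure a drop. Spacer phase cannot create a difference between them.

I'll keep the tag, run the paired portions, subtract their blanks and report thawed activity as a fraction of fresh.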